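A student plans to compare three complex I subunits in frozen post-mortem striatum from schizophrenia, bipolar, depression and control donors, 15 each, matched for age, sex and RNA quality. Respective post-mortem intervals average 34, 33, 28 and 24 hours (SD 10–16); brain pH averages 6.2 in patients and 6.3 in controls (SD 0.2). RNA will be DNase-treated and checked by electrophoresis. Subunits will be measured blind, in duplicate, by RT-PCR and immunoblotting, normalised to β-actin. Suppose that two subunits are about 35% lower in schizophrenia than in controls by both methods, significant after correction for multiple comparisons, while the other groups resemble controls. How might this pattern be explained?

Your schizophrenia samples waited about ten hours longer than the controls and are slightly more acidic, so preservation is the first explanation to weigh. To lose 35% in ten hours, the subunits would have to decay roughly 4% per hour faster than β-actin, with their ratio to actin halving every 16 hours, for both RNA and protein. That same rate would leave the bipolar group about 32% low and the depression group about 16% low, yet both resemble controls. Decay that levels off early would narrow the gaps further. Likewise, the pH difference is only 0.1 unit and is shared by the unaffected patient groups. With RNA quality also matched, neither factor is likely to explain much.

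The denominator could also mislead, but β-actin would have to rise by roughly 54% to produce this fall, and it would pull all three subunits down together. If the third is steady, that argues against both an actin shift and a wholesale loss of mitochondria, provided its PCR product and blot signal are within the linear range.

Medication is harder to dismiss. The striatum is a major target of antipsychotics, some of which inhibit complex I, and years of treatment could plausibly alter expression by tens of percent. Some bipolar donors will have taken these drugs, but probably at lower cumulative doses, so they control for treatment less well than for tissue handling.

I would read the pattern as a real, schizophrenia-associated reduction in two striatal complex I subunits. The parallel RNA and protein changes suggest reduced transcription or transcript stability, perhaps reflecting altered dopamine signalling or energy demand. Whether illness or treatment drives it remains open, so compare levels with lifetime antipsychotic exposure, including in the bipolar donors. You would need an enzyme assay to claim that complex I activity is also reduced.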